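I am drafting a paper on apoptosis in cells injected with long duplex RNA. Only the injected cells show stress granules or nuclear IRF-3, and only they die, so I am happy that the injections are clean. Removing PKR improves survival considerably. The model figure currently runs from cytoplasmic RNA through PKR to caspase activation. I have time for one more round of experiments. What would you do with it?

I would spend it testing whether your diagram needs a second input from endosomes. Clean injections establish where you put the RNA, but it could still be sensed elsewhere within that cell. In HeLa, PKR lowers cFLIP by halting protein synthesis, allowing a normally tolerated TRIF signal to activate caspase 8. A protective PKR knockout fits either diagram.

Inject four genotypes in parallel: parental, PKR-null, TRIF-null and doubly null. Record when each cell dies, starting at 3 hours and continuing to 24. Slower or reduced death without TRIF is the key observation, and one late count could miss it.

Alongside these, give parental cells six hours of either ammonium chloride at 20 mM or chloroquine at 20 µM before injection. Include drug-only dishes, and verify that G3BP1 and TIAR still gather into granules, so that lost PKR activation cannot explain any rescue.

If both approaches protect, draw converging arrows. Mark TLR3 as provisional until you delete it, and leave the RNA's route to endosomes unspecified, because it remains unknown.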